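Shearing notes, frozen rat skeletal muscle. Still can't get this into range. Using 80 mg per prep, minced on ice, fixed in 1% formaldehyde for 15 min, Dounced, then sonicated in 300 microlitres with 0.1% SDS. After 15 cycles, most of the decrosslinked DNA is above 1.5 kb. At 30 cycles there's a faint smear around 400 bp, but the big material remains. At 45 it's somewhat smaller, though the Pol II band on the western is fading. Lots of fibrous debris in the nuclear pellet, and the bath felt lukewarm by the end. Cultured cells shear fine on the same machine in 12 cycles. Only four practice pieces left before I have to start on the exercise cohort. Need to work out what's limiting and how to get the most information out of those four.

My best bet is that nuclei are still trapped in myofibrillar debris, since a resistant fraction persists while cultured cells shear well. Low SDS and overfixation come next. Heat and prolonged sonication probably explain the fading Pol II, so more cycles won't help.

1. Piece one tests cleanup. I'll pulverise it under liquid nitrogen, fix in 1% formaldehyde for 10 min at room temperature and quench with 125 mM glycine. After Douncing in hypotonic buffer with 0.5% NP-40, I'll pass half through 100 and 40 micron strainers and pellet both halves at 1,000 g. DAPI should show whether nuclei are free before I compare shearing.

2. Piece two tests detergent and loading. I'll split the better preparation between 0.1%, 0.5% and 1% SDS, plus a threefold diluted sample at 0.1%, keeping volumes equal. Improvement with dilution alone means overloading. SDS must return to about 0.1% before the IP.

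3. Piece three tests fixation. I'll divide the powder between 5, 10 and 15 min, using the best conditions so far, and favour 10 min unless 5 clearly shears better.

4. Piece four is a full rehearsal, including Pol II ChIP-qPCR at Acta1 or Ckm against a gene desert, with IgG alongside.

Throughout, I'll hold the bath at 4 °C, use 30 seconds on and 30 off, and sample at 0, 10, 15 and 20 cycles, replacing the volume removed. Each aliquot gets RNase, proteinase K and full decrosslinking. I'll also run pellet and supernatant separately after clearing, since a good smear could hide most of the DNA being lost in the pellet.

I'll start the cohort once most DNA is soluble and around 200 to 600 bp, with Pol II intact and clearly enriched. If piece two still fails, I'll use piece three to try a sucrose cushion followed by an MNase titration and brief sonication.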